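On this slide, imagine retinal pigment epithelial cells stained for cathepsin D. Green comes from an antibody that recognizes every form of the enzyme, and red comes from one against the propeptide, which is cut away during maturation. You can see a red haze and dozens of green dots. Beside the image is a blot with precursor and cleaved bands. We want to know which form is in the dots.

Before naming the form, repeat the staining in cells whose reducing blot shows precursor and no detectable cleaved enzyme. Why? Missing red tells you only that the antibody did not bind. On a blot the protein is unfolded, but in a vesicle its own shape or a partner might cover the epitope. Every green dot could be precursor.

So treat and image both sets of cells alike, in at least three independent cultures. Score each color's spottiness as 100 times the standard deviation over the mean intensity, using the cytoplasm in summed stacks and leaving out the nucleus. Calculate Pearson's correlation with a lysosomal marker in three dimensions as well.

Do green and red still disagree in the control? Then you leave the form unnamed, just as you would without a control. Do they disagree only when cleavage occurs? Then you have support, which you confirm by blotting isolated vesicles.

The evidence for hidden epitopes here is indirect, and blots can miss traces of cleavage. Stain knockout cells too, to check that those dots really are cathepsin D.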